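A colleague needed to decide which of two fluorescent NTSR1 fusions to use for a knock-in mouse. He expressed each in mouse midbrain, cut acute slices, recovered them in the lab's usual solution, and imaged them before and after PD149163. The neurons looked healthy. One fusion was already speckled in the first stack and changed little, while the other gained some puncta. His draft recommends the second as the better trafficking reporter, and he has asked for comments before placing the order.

The order should wait, because these images cannot distinguish a defective fusion from one that has already responded. Cutting is thought to release native peptide, and even healthy neurons can take up their receptors during recovery. A perfectly good reporter would then arrive at the microscope speckled, with little left on the membrane for PD149163 to move.

He should retest both constructs with 1 μM SR48692 in the recovery and holding baths. This antagonist is reversible, and each slice should leave it only on entering warm, drug-free ACSF for imaging. After a starting stack, he should apply 10 μM PD149163 and follow that slice's puncta every quarter hour for an hour. Carryover does not abolish the response to this concentration, and separation from untreated controls is expected within 15–30 minutes. If membranes are well labeled but the response is sluggish, he should wash longer.

How much protection helps has not been measured, so he should prepare ordinary slices in parallel. If the speckled fusion now labels the membrane and responds clearly, his reason for rejecting it disappears.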